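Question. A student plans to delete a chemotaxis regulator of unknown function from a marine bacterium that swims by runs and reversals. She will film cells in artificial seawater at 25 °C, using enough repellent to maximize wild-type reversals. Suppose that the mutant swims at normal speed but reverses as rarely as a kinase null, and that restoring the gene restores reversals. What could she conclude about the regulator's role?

Model answer. The evidence would be a frequency of repeated switching, measured only under saturating stimulation. Such a frequency need not increase steadily with the activity behind it. Switching can fail for lack of signal, but it can also fail when strong input meets a pathway stripped of an inhibitor, probably through over-signaling.

The repellent provides strong input, and the deleted regulator could be an inhibitor. Calling it an activator might therefore get its role backwards. Normal speed shows that the motor works, and complementation ties the defect to the gene, but neither reveals which way signaling has moved. She could conclude only that the regulator is needed for frequent reversals at this dose. Whether inversion occurs in this species remains to be tested.

Since rare reversals can mean too much signal as well as too little, she should titrate wild type, mutant and kinase null from zero repellent through the plateau, sampling densely near half the plateau dose. A mutant missing an essential activator should stay low throughout. One with an inverted phenotype should exceed wild type at low doses and fall beneath it at high ones. She should then weaken the mutant's pathway without abolishing it, ideally by removing a nonessential amplifier, and retest at the original dose. That should not help cells already short of signal, so a return of reversals would support an inhibitory role.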